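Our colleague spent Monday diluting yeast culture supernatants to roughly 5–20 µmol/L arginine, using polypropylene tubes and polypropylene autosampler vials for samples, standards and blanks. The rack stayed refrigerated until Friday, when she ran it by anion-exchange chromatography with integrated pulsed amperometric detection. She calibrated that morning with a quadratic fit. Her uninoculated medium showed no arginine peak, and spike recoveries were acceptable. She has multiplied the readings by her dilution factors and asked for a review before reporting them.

Her calculation can stand. Storage becomes a concern in this assay when dilute solutions sit in unwashed glass, which appears to release something that elutes with the barely retained arginine. That false signal grows over days, so fresh standards cannot cancel it, and stored water blanks are needed to gauge it. Her solutions, however, were prepared and held in polypropylene, so that source is absent. The calibration was current, the samples were within range, and the medium checks passed. She should report the concentrations as calculated, with no correction for the wait.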